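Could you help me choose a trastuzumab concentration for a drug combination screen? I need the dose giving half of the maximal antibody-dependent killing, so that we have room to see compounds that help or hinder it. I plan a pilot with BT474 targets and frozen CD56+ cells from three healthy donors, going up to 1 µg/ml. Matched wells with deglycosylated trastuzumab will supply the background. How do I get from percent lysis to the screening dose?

Change the background before fitting anything. With primary CD56+ cells and BT474 targets, deglycosylated trastuzumab can trigger killing at high doses. Subtracting it would pull down the top of your curve, and you could select a dose that gives half of a falsely low maximum. This behaviour is known for one preparation, so let the pilot test yours too.

1. Add wells containing effectors and targets without antibody for every donor. These supply your baseline. Also include antibody-treated targets without effectors.

2. Rest the isolated CD56+ cells for 18 hours, then use five per target for 2.5–3 hours.

3. Titrate both antibodies side by side within each donor. Duplicate tenfold steps from 0.0001 to 1,000 ng/ml are a workable start, though not a proven optimum.

4. Subtract each donor's no-antibody lysis from both of that donor's curves.

5. Fit the corrected trastuzumab values with a four-parameter logistic curve, and read off each donor's maximum and EC50. The EC50 is your candidate dose. Confirm it with closer dilutions in the donors you will use for screening.

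6. Examine the deglycosylated curve separately. If it has no plateau, record its top-dose lysis, since a fitted EC50 would be unreliable. If its effector-dependent lysis exceeds baseline beyond replicate scatter, record it as active at those doses. That will not tell you whether the cause is leftover glycosylated antibody or many weak Fc-receptor contacts, both of which remain possibilities.

7. Judge the control at your chosen screening dose. If it matches baseline there in all three donors while trastuzumab kills, you can use it there, even if it is active higher up. Otherwise, validate an alternative such as F(ab')2 fragments.

Run the screen at the confirmed half-maximal dose, with no-antibody baseline wells on every plate.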